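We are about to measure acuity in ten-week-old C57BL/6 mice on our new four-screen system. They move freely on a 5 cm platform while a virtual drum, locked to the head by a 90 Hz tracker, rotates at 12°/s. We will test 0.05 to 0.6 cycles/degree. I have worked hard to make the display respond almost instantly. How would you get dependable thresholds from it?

I would give up some of that speed. When the drum jumps to a new head position, stripes on one side balloon as though something were approaching. The mouse may start, dragging the drum along and frightening itself again.

First, center the drum on a 60-frame moving average of head position, seeded with the first valid sample. Leave rotation and scored head angles alone. Avoid One Euro filtering and dead zones, which both pass abrupt jumps.

Second, and most importantly, run live mice while logging head and drum positions. Add frames until you no longer see alternating drum shifts and head jerks. Sixty frames is an educated guess, so let behavior decide. Lock the setting, and revisit it if software or timing changes. A brief 10 mm offset costs only about 4% in spatial frequency at 250 mm.

Third, score the fraction of frames within 9°/s of stimulus velocity and subtract chance from stationary trials. Take the half-maximum of a logistic fitted to the curve's falling side, expecting about 0.4 cycles/degree.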